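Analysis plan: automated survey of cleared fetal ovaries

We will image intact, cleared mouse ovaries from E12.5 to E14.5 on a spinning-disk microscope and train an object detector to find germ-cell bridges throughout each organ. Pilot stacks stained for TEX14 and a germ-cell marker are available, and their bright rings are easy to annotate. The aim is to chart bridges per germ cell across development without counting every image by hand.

Detection will use an added RacGAP channel. A detector trained on TEX14 would inherit that protein's slow accumulation, overlooking around half of E12.5 bridges but few at E14.5, and would report a false gain in connectivity however many images it processed.

1. We will acquire RacGAP, TEX14, germ-cell and membrane channels at z-steps of at most 0.5 µm.
2. Annotators and the detector will have no access to TEX14. They will accept RacGAP rings or bars joining two germ cells in three dimensions, rejecting ordinary midbodies and remnants.
3. Once the object list is frozen, TEX14 will be classified as absent, partial or complete. It will never serve as a quality filter.
4. Each ovary will yield bridges per germ cell as the primary outcome, and the fraction with partial or complete TEX14 as the maturation outcome.

We will validate detections manually at every age and confirm that nearly all TEX14 rings carry RacGAP. Because the expected labeling fractions have limited support, we will measure them in our own cleared tissue.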